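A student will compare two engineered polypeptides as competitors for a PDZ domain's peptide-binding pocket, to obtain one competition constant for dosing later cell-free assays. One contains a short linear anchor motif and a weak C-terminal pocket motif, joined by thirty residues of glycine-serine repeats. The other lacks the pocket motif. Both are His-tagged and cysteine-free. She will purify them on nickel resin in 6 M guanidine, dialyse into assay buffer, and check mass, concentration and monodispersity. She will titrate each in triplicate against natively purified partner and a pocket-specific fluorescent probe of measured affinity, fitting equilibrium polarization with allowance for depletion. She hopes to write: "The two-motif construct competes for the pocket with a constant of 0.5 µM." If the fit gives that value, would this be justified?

Let's start with the polypeptide in guanidine, since anything that failed to refold would count towards the concentration without binding. But two short motifs and a glycine-serine linker have no fold to recover, and there are no cysteines to mispair. The PDZ domain, which does need its fold, is purified natively. During dialysis the construct could precipitate, clump or lose its last few residues, but her concentration, monodispersity and mass checks cover those fates. The tag would matter if it capped the carboxylate that the pocket recognises, but the pocket motif is described as C-terminal.

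Now it goes into the well. At around 0.5 µM, an appreciable share could be bound to the partner, which her depletion fit allows for, and the measured probe affinity lets her correct for the probe's own competition. Could the anchor lower polarization by disturbing the pocket from elsewhere, or could the tag or linker interfere? The construct lacking the pocket motif should show that.

There is one more place it can go, though. It could hang on by its anchor while the probe sits in the pocket, so that binding doesn't always mean displacement. How much would that matter? Thirty flexible residues should hold the pocket motif at very roughly millimolar concentration, if the two sites are within comfortable reach. For a motif with an affinity of tens to a hundred micromolar, that favours pocket occupancy by tenfold or more, and the construct would behave nearly as a simple competitor. A much weaker motif or awkward geometry would leave the curve levelling off with probe still bound. I can't tell which applies beforehand, but the titration she already plans will show it, so this needs no extra experiment.

And is it fair to quote a number that owes much of its strength to the anchor? Yes, because her sentence is about the whole two-motif construct. It makes no claim about the pocket motif alone, and the later assays will be dosed with that same construct against that partner.

So I'd go ahead as planned. Provided the fitted curve falls to about the free-probe polarization, a value of 0.5 µM would justify her sentence for this partner and buffer.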